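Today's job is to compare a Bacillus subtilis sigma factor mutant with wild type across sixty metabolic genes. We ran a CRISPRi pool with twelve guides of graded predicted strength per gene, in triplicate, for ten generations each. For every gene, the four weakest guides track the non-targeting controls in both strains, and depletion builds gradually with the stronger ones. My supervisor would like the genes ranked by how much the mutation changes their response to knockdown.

I'll rank by the signed area between each gene's two fitness curves. That score would let me down if some genes were so sensitive that weak guides already drove them near the floor. Any strain difference would then be squeezed into the weakest strengths, and I would need to compare fitted fitness at zero as well. Here the four weakest guides are harmless for every gene in both backgrounds. The curves start together and have room to separate further along, so area will do.

I'll express fitness as log2 fold change relative to the controls, scale strength from 0 to 1, and fit a sigmoid per gene and strain. The score is the average of mutant minus wild-type fitness over that range, with negative values meaning a greater cost to the mutant. A paired bootstrap that includes the triplicates' variation will give 95% intervals, and those excluding zero mark candidates. After plotting one strain's mean fitness against the other's to check for a global shift, I can send the ranking.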